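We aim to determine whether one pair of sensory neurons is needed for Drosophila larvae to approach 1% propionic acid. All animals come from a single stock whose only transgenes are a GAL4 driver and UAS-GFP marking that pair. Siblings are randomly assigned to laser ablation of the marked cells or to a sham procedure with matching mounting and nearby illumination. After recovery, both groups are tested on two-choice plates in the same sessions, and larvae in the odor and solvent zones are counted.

Choice of comparison. Extra genetic controls and a dose pilot are needed when neurons are silenced with UAS-TNT. There is limited evidence that the active strain can reduce attraction without a driver, so comparing it with a separate inactive strain may confuse a stock difference with silencing. Here, no animal carries TNT, and both groups are siblings of one genotype. Any effect of their insertions is shared. We will therefore compare ablated and sham larvae directly at the planned concentration.

Analysis. For each plate, we will calculate (O − S)/(O + S), where O is the odor-zone count and S is the solvent-zone count. The plate is the unit of replication, and counting will be blind to treatment. We will fit a linear model with treatment and session as factors, and report the ablated minus sham difference with a 95% confidence interval.

Interpretation. With cell loss verified and crawling intact, lower preference after ablation will support a requirement for these neurons in normal attraction to 1% propionic acid. We will make no claim about other concentrations.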